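A mouse pancreatic tumour that looks dim on CT an hour after injection of the contrast agent Fenestra LC is easily written off as unable to take it up. By the next day it is patchily bright, through an unknown retention mechanism. An early negative says little about where a slow process will end.

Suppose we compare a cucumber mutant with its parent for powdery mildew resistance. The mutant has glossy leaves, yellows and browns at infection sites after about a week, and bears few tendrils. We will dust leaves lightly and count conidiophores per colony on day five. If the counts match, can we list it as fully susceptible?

The count precedes the plant's visible response, so anything that response does will go unrecorded. Day five is our one-hour scan, and browning is the next day's brightness. Since mildew needs living cells, we could discard useful resistance. Matching counts would establish only similar early reproduction.

Waiting suffices for the scan, but dose may also matter here. In Arabidopsis, resistance accompanying late necrosis can depend on inoculum density and escape a sparse, early assay. Check whether cucumber behaves likewise, starting from the Arabidopsis figures:

1. Inoculate both genotypes together at about 100 conidia/mm².
2. Harvest on day seven, adjusting by pilot to about three days after lesions appear.
3. Count conidiophores per mm² on at least ten plants each, including necrotic and empty fields.
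4. Compare with a set given 1 conidium/mm² and scored per colony on day five.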